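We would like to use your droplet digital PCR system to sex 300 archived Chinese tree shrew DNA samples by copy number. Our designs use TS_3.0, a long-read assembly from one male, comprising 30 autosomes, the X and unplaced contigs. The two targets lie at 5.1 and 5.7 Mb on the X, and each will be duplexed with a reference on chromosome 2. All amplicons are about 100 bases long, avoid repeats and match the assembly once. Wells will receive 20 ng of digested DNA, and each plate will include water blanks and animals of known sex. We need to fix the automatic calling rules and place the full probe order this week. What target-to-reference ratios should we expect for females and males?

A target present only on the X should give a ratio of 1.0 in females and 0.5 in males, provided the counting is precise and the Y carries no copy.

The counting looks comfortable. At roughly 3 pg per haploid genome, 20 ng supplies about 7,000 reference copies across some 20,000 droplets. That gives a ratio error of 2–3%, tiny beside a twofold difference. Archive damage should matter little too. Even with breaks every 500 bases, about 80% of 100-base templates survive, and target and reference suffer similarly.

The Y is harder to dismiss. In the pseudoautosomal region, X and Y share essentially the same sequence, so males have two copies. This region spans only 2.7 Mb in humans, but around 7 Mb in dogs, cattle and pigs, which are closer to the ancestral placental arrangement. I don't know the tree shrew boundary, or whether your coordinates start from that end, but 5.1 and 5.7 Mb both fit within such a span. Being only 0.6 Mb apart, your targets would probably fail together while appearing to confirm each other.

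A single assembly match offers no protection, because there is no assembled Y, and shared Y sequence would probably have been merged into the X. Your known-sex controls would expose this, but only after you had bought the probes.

The missing Y raises a further question, though. The sequenced animal certainly had one, so could sequence found only on his Y also have been filed under X? Similar stretches on the two chromosomes offer places for a false join, and both have half the autosomal read depth in a male, so the mistake would be easy to overlook. Females would then lack your targets entirely.

Reasoning shows only that this is possible. Experimental evidence shows that Y blocks several megabases long do sometimes sit inside other chromosomes, enough to cover both your sites, though how often is unclear.

I cannot give you one dependable pair of ratios yet. True X sequence gives 1.0 in females and 0.5 in males, shared sequence gives 1.0 in each, and misassembled Y gives about zero in females and 0.5 in males. Try inexpensive primers with EvaGreen on a few known males and females, alongside the reference, before ordering probes. That should distinguish the patterns clearly, letting you set the rules or replace uninformative targets.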